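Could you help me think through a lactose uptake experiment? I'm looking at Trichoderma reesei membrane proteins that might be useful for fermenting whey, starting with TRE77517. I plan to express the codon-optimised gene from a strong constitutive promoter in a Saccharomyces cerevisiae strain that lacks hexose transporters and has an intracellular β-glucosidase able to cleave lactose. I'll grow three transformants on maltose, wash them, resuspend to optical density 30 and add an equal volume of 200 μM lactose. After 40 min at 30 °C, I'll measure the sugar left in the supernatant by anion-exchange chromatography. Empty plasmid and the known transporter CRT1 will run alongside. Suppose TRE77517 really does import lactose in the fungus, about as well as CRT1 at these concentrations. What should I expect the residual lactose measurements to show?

After mixing, you will have 100 µM lactose and cells at OD 15, roughly 6 mg dry weight per ml. Removing half the sugar in 40 minutes takes only about 0.2 nmol per minute per mg, a modest rate for a working transporter. Intracellular cleavage helps sustain uptake, while the host has no effective lactose permease of its own.

The main uncertainty is whether yeast makes TRE77517 and delivers it to the plasma membrane. Codon optimisation and a strong promoter do not guarantee that, and CRT1 cannot control for another protein's trafficking. However, many fungal sugar transporters work in yeast, and nothing here points to a particular defect. With this dense suspension and long incubation, somewhat poorer surface expression should still give measurable depletion.

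You should expect the empty-plasmid supernatant to stay near 100 µM, with both CRT1 and TRE77517 leaving clearly less, plausibly half or below. Their values need not match, since surface abundance may differ, and if both nearly exhaust the lactose you will need earlier samples to compare rates. If TRE77517 unexpectedly matches the empty plasmid, check its localisation before concluding that it cannot transport lactose.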